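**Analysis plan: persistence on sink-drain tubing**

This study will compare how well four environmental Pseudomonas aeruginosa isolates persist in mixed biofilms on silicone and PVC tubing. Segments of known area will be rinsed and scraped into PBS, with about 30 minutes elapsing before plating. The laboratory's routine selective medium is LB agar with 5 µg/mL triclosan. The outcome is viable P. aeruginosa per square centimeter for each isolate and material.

Counts will come from Vogel–Bonner minimal agar without triclosan. We will forgo the routine medium because PBS exposure can prevent living P. aeruginosa from forming colonies on it. That loss varies by strain and apparently by plating density, so it could masquerade as poor persistence and allows no fixed correction. CFU/cm² will equal colonies × dilution factor × suspension mL ÷ (plated mL × area). Since this approach is unvalidated for biofilms, we will first confirm that each PBS-handled isolate gives similar counts on minimal agar and plain LB, and that the other biofilm organisms are suppressed.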